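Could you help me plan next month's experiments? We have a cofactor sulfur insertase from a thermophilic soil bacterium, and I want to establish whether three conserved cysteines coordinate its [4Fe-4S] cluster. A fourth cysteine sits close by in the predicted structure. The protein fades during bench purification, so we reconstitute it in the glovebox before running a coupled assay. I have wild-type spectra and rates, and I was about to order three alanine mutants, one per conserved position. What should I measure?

Order more constructs, and take spectra before reconstitution as well as afterward. Your glovebox treatment could refill a site lacking one ligand, making a correctly chosen mutant look almost normal.

1. Make the three singles, all three doubles and the triple. Treat the triple as the candidate cluster-free control, since a single may remain quite active.

2. Purify them alongside wild type with matched air exposure, and scan immediately. Calculate relative occupancy as (variant A410/A280)/(wild-type A410/A280). This is your best chance to see a spectral defect in the singles, which might retain only about half the signal.

3. Give every protein the same reconstitution, desalt, and scan at matched concentrations. Be prepared for the singles to overlap wild type. Include the triple to measure nonspecific absorbance.

4. Assay equal amounts of protein and plot the rates on one axis. Singles may keep about two-thirds of the activity, so use enough replicates to detect a drop of roughly 30%. Load more variant only if a pilot gives little signal.

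5. Vary enzyme concentration and reaction time to find the linear range, because a coupled assay can compress real differences.

6. Replace the fourth cysteine alone and together with its neighboring candidate ligand. A sharp extra loss in the combination suggests that it stands in for that ligand, whereas a small change argues against this.

7. Check folding, particularly in the doubles and triple. Confirm cluster type with iron and sulfide analysis and EPR.

The assignment is supported if the singles start out short of cluster and activity declines from singles to doubles to the triple. An active single does not rule out its residue.

These expectations rest on limited evidence, and one substitution does inactivate many iron-sulfur enzymes, so let your pilot show which kind you have. Any claim about function in cells will need its own test, such as complementation.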